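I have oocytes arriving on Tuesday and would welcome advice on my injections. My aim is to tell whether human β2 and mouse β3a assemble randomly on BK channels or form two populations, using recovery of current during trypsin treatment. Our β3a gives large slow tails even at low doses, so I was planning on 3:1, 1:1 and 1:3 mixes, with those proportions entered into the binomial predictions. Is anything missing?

Move the whole series toward β3a. Its potency alone is misleading, because β2 outcompetes it roughly fourfold or more. Even your 1:1 mix will look essentially like β2, despite β3a's faster inactivation.

On Tuesday, inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, keeping β2 about equal to α. Expect only about half the slow tail at 1:4. Make the cRNAs side by side and use this batch for everything, including single-β controls.

Next, replace your binomial proportion with p = sQ2/(sQ2 + Q3), where the Q values are injected amounts and s is an unknown β2 advantage. If s were four, a mix containing 20% β2 would behave as 50%. Ignoring that can make both models fail.

Digest to completion and normalize to the final current. Fit the controls to [1 − exp(−t/τ)]^n, looking for n near four, then define a = exp(−t/τ2) and b = exp(−t/τ3). Compare [1 − pa − (1 − p)b]^4 for random assembly against p(1 − a)^4 + (1 − p)(1 − b)^4 for two populations. Give each model one free s across all four mixes, and judge residuals at every ratio.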